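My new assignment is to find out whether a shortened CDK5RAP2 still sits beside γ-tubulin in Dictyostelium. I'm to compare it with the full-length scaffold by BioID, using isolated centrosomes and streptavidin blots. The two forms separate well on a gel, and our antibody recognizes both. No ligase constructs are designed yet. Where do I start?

I'll be inferring separation from a lost signal, and that signal takes more than closeness. Anything unable to complete the remaining step looks negative regardless. It's like counting a mild Newcastle disease vaccine vector in cells that get infected without looking damaged.

My remaining step is biotin attachment. With the ligase on CDK5RAP2, γ-tubulin barely labels anyway, so I could blame the truncation for a blank.

Being a good acceptor can trump being near: even carrying the ligase, γ-tubulin stays faint while labeling CDK5RAP2 and CP148 strongly. So I'll make γ-tubulin the bait and score both CDK5RAP2 forms against a ligase-only control, checking their amounts on antibody strips. A weak fusion band beside strong scaffold bands will mean a working ligase on a probably poor substrate.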